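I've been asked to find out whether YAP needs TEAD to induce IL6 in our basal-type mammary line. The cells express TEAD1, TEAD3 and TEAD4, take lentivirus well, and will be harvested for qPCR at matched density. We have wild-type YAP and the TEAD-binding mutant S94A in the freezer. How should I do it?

Using the mutant would mean trusting one alteration to remove one function. Functions share parts, so several can fail while the intended one takes the credit. Replacing a cysteine in bacterially made AMPK, an energy-sensing enzyme, also removes its self-phosphorylation, possibly by preventing oxidation, so a working enzyme can seem deaf to drugs.

My hidden casualty would be serum response factor. S94A weakens that association too, and abolishes IL6 induction although TEAD depletion increases it. I would wrongly call TEAD essential.

So I'll deplete all three TEADs together, comparing vector and wild-type YAP under control and TEAD shRNA. CYR61 and ANKRD1 must fall. If YAP's increment over vector holds up or grows, that argues against a TEAD requirement.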